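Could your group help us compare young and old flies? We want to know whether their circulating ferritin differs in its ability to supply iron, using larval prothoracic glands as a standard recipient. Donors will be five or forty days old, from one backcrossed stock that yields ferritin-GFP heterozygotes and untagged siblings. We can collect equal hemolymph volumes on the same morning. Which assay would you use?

Genetic background shouldn't confound this, as both ages come from one stock.

The difficulty is that your carrier has a huge and variable load. Counting such carriers says little about the amount delivered, and enough to satisfy a tissue may be too few to count. Ferritin-GFP can give no detectable signal in these glands, perhaps because it has around a thousandfold less label per iron atom than transferrin-GFP, or perhaps because GFP blocks docking. Two blanks could then conceal a real age difference.

Send us hemolymph from the untagged siblings, and we'll compare how well it rescues AGBE-knockdown glands, which are starved of usable iron yet traffic normally. We'll culture for 24–48 hours and measure the decline in red fluorescence and Alas against medium alone, piloting first because your donors are adults. At each age, please include iron-fed and chelator-fed flies, plus iron-fed flies with validated transferrin-1 knockdown. We'll add free-iron controls, and attribute an age difference provisionally to ferritin only if it persists without transferrin and free iron doesn't reproduce the rescue.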